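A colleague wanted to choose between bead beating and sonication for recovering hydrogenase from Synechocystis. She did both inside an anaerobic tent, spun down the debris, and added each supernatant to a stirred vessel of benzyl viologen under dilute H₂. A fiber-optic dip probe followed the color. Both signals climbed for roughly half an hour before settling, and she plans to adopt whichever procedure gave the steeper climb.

The ranking is premature, because both supernatants went straight into the assay. Even inside a tent, hydrogenase in untreated extract can run at around half its attainable rate and stop early. The two lysates need not suffer equally.

She should repeat the work with two additions. First, she should load 0.5 mL of each supernatant onto a 5 mL desalting column washed with 25 mL of anoxic buffer, collecting the protein in about 2.5 mL. Second, she should measure protein and dilute to 0.5 mg/mL with freshly dissolved reduced glutathione at 2.5 mM final. The column raises the rate, and the thiol helps it last, although the mechanisms remain uncertain.

She can then record for about 200 minutes and compare the steepest 30-minute slopes per milligram, alongside early and late rates. A glutathione-only blank will reveal any chemical dye reduction. Extracts can also reoxidize viologen, so her plateaus do not prove that the enzyme died. Experience with this treatment is limited, and running untreated and column-only portions alongside will show what it contributes in her vessel.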